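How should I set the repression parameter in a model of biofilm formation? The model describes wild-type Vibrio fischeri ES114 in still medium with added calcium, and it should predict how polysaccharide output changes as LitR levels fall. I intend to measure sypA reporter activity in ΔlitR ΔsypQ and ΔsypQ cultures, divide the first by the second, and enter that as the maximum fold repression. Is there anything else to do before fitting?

Accepted answer: Measure the same ratio with sypQ intact first. Your pair gives roughly two under those conditions, whereas the intact pair gives little more than one. That is the difference between a model with a real LitR brake on sypA and one with almost none, and every downstream prediction inherits it.

Grow the four strains together in your modelled conditions, with biological replicates, and calculate:

R(intact) = activity of ΔlitR / activity of wild type

R(deleted) = activity of ΔlitR ΔsypQ / activity of ΔsypQ

While these disagree, run the model with each and report both predictions. Don't average them or assume that R(intact) wins. One untested possibility is that highly active cells in the sticky mutant are missed, concealing real repression.

To choose, try recovering each culture in full, with its surface film and wall growth. Lyse mechanically, check that the cells broke, and recalculate using activity per total protein. If the ratios now meet, enter that shared value. If they still differ with recovery, lysis and normalisation verified, enter the whole-culture R(intact).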